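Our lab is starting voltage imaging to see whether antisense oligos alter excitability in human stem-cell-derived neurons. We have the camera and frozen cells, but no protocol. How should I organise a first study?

Start with a pilot showing that you can detect a known excitability change, then test the oligos. I would use one line, ideally NGN2-induced neurons, at roughly 50,000 to 100,000 cells per cm² with astrocytes on coated glass-bottom plates, and image at four to six weeks. Maturation varies by line and medium, and an oligo may look inactive if its target current has yet to develop, so image controls weekly in the pilot and choose a window where repetitive firing is reliable and fairly stable.

BeRST 1 or FluoVolt dye with field stimulation is the easiest start. A genetic indicator paired with a spectrally separate channelrhodopsin takes longer to establish but gives better graded stimulation. Check that your camera reaches 500 to 1,000 frames per second when cropped. Record about ten seconds per field at constant temperature, with synaptic blockers if you want intrinsic excitability. Confirm that 1 µM TTX abolishes spikes and that 10 µM retigabine reduces firing.

Next, compare two independent oligos against vehicle and a chemistry-matched non-targeting control. For free uptake, try 1, 3 and 10 µM for 10 to 14 days, checking target engagement and viability in sister wells. Wash oligos out before imaging, since they can have acute effects.

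Use about six wells per condition across three independent cultures, randomise positions, avoid edge wells and analyse blind. Choose one primary endpoint, such as evoked spike count, and model cells within wells and cultures. If signals are poor, calcium imaging or multielectrode arrays make a useful fallback. Test your analysis on pilot movies early, because files accumulate quickly.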